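## Cargo peaks before particle release

When producing mRNA-loaded extracellular vesicles (EVs) by plasmid nanoelectroporation, it is unsafe to assume a long export lag and wait 24 h, or to treat high cellular expression or particle release as evidence of good loading.

In nanoelectroporated human mesenchymal stem cells, EV and cellular mRNA both peak at about 8 h. EV mRNA then falls rapidly, while cellular mRNA stays high beyond a day. Particle release peaks later, at about 12 h, and surges even without plasmid. Pooling late, poorly loaded EVs lowers average loading.

## Setting the harvest window

After poration, incubate cells at 37 °C in α-MEM with 2% exosome-depleted FBS.

Collect from 0 to 16 h, covering both the cargo and release peaks. This yields EVs that produce protein in recipient cells; it is a workable window, though not a proven optimum. Clear the medium at 2000×g for 30 min, then purify by tangential flow filtration and size exclusion at 4 °C.

## Why cargo falls

The cause is unknown. Neither transcript loss from cells nor reduced secretion explains the initial fall, because cellular mRNA and particle release remain high. The mTORC1-autophagy pathway regulates the amount of release and loading in these cells, but its role in timing is untested. Collecting across the cargo peak works whatever the cause.

## Checks and limits

This timing applies to human adipose-derived mesenchymal stem cells porated once through a track-etched membrane with 400 nm pores, expressing BMP-2 and VEGF-A transcripts of about 1,500 nucleotides. Timing is untested for other cells, transcripts, pulse settings, repeated poration, bulk electroporation, chemical transfection and stable expression. There, assume neither the same peak nor an export lag.

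If your system differs or loading is poor, collect and replace the medium every 4 h for 24 h, count particles, and measure DNase-treated EV RNA by RT-qPCR, with a control lacking reverse transcriptase to reveal residual plasmid. Shift the window to cover the EV mRNA peak, and include the release peak if those EVs still carry the transcript.

By default, start collecting immediately after poration and harvest at 16 h, even if cellular expression and particle release are still high.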